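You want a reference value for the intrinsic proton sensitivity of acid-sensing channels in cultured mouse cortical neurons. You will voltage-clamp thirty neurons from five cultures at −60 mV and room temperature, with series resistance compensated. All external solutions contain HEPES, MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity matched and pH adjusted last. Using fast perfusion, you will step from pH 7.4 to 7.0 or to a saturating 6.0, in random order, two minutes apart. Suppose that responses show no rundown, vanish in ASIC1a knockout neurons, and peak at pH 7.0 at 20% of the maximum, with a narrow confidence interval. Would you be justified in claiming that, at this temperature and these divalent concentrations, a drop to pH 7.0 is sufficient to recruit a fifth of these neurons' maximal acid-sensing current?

The 20% is a ratio, so I have to trust both currents. Series resistance error would preferentially shrink the large response at pH 6.0, but compensation limits that. Fast perfusion keeps desensitization from blunting the peaks, and random order with no rundown argues against incomplete recovery. Some channels may be desensitized at pH 7.4, though probably few in 2 mM calcium, and both steps start from that same baseline. The knockout convinces me that the current requires ASIC1a.

But is this the sensitivity the channels have on their own? Every response is recorded in three drugs, and the claim mentions only temperature and divalents. NBQX and gabazine are present at a modest 10 µM. DL-AP5, at 400 µM, is a charged glutamate analogue, and its selectivity among glutamate receptors does not establish that it is inert here. It is too weak and scarce a chelator to remove much of the calcium. However, ASIC gating depends on charged extracellular pockets and is sensitive to small molecules, so direct modulation is plausible.

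If AP5 made the channels easier for protons to open, the response at pH 6.0 would barely change, because it is already saturated. At pH 7.0, on the steep foot of the activation curve, the effect would be large. With a Hill coefficient of about three, a shift of just 0.1 pH unit would turn 11% into 20%. That inflated response would still be stable, still vanish in the knockout, and still have a narrow confidence interval, since all thirty neurons share the same exposure.

I cannot tell from these data whether such a shift occurs, but a reference value should not depend on assuming its absence. I would withhold the general claim and measure the ratio with and without the three blockers in the same neurons, in counterbalanced order, lifting the cells clear of their synaptic inputs. Until those ratios agree, I can claim a fifth only in the presence of this cocktail.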